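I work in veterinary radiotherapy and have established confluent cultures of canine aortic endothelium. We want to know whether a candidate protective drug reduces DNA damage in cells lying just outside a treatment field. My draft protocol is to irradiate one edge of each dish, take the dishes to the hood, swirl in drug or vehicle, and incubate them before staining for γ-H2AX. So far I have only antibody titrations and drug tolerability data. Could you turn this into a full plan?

The most important change is to add the drug before irradiation and then leave the dishes alone. Bystander cells appear to regenerate the signal through ATP, IP3 and calcium, with released messengers building up directly above the monolayer. Carrying and swirling probably dilute them, which can reduce damage millimetres from the field. Your vehicle group could then have little response left for the drug to prevent. Equally swirled shams cannot repair this, because they never had a radiation-induced signal.

1. Dose with drug or vehicle, position the dishes on a warm platform, and irradiate. Allow no movement or medium exchange until fixation. Prepare shams for each treatment.
2. Should the clinic require you to clear the room, arrange a session comparing carried and unmoved dishes, fixed at the same interval, each with shams. Failing that, present the damage as a probable underestimate.
3. Mark the field using radiosensitive film beneath the dish, taking two thirds of peak intensity as its edge. Verify that the lowest dose the film detects produces no response.
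4. Group nuclei by distance. Excess damage is 100 × positive / total, less the corresponding sham percentage. Validate low-power scoring by measuring foci at high power.
5. Within a band fixed in advance, subtract carried excess from unmoved excess to obtain the handling bias. Normalise to the edge to compare shapes, but retain the absolute percentages.
6. Run several doses and fixation times, extending over several hours. Judge protection from vehicle excess minus drug excess in unmoved dishes.
7. Probe the relay with hemichannel or purinergic blockers. Like your drug, these also act on irradiated cells. To isolate bystander signalling, electroporate impermeant calcium, IP3 or reactive oxygen inhibitors locally outside the field beforehand, with vehicle controls.

The evidence on movement is narrow, and dilution remains an inferred cause. It may not carry over to canine aortic cells or later times, so use step 5 to check, and borrow no correction factor.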